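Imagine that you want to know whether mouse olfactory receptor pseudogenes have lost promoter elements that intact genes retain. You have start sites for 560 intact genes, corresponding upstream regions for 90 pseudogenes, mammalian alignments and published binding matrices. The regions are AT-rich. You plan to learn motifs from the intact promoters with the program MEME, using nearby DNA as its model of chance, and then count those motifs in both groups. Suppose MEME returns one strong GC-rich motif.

Question 1. Would counting that motif answer the question about pseudogenes?

It would answer only part of it. In mouse olfactory receptor promoters, MEME with a background drawn from nearby DNA misses the real, AT-rich homeodomain motif, whose sites are conserved and up to roughly twice as common as expected. A genome-wide promoter background brings out homeodomain-like motifs. With your planned list, a pseudogene could lose every homeodomain site and still be scored as fully preserved.

Question 2. How should you build the list?

Take 200 bases upstream of each intact gene's start, drop near-duplicates, and keep a portion out of discovery. Make a second-order Markov background from a few kilobases around the starts and another background from 1-kb promoters across the genome. Search under each with identical settings and retain both results.

Next, mask the GC-rich motif and TATA boxes and search again. This does not replace the second background: with the local one, masking recovers the homeodomain motif in the program MotifSampler but not in MEME. If the searches agree and include the known motifs, stay with the local background. If a known motif is absent throughout, scan with its matrix. Test its counts against the adjacent 200 bases and 10,000 dinucleotide-preserving shuffles, and its conservation against other promoter bases, correcting for the number of matrices. Plot positions too, because TATA boxes here cluster sharply despite failing the adjacent-window and conservation tests.

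Question 3. When does an additional AT-rich motif belong in the comparison?

It must first outperform chance, since the genome-wide background could conceivably promote meaningless words. Repeat that search on a few dinucleotide-preserving shuffles, and leave the motif out if it scores as well there. Otherwise, seek confirmation from conservation or from the unused promoters compared with their own shuffles. Then fix the list of supported motifs and count them in intact genes and pseudogenes at the same thresholds.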